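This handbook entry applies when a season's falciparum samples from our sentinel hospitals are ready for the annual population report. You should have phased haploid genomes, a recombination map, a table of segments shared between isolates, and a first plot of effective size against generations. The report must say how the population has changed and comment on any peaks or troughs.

1. Question IBDNe troughs near generation 20, because correctly called segments younger than 1.5 generations can deepen them.
2. Keep hmmIBD's cutoff at 2 cM, since raising it spares those segments and harms older estimates.
3. Refit after pruning pairs at several thresholds down to about 0.25 of map length shared, because siblings survive clone removal.
4. Check this unvalidated proxy against removing young segments in smooth simulations, because labs report mixed results and overpruning can inflate recent sizes.
5. Report broad trends, since bottlenecks require independent evidence.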